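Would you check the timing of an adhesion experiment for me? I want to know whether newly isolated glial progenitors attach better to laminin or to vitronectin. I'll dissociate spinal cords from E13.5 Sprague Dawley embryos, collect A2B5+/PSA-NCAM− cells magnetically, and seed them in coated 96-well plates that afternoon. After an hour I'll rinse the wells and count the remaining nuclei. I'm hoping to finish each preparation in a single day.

Your one-day schedule is fine. The identity of these sorted cells becomes a problem in embryonic rat dorsal telencephalon, where some neurons share A2B5 and dominate the fraction. That tissue needs a week in bFGF on fibronectin/laminin, with two passages, before the cells count as glial progenitors. You're dissecting spinal cord, where the sort itself is the established way to obtain them.

1. Coat the wells in advance and block with BSA, including BSA-only wells to measure background attachment.
2. Dissociate the cords, remove PSA-NCAM+ cells, and select A2B5+ cells from the remainder.
3. Count viable cells and seed the same number per well in the same medium.
4. Incubate for one hour, rinse all wells identically, then fix and count nuclei.
5. Subtract background and express attachment as a fraction of cells seeded, comparing the coatings within each preparation.

Seed the plates on the afternoon of the sort, and report the values as attachment of freshly isolated spinal cord glial progenitors.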